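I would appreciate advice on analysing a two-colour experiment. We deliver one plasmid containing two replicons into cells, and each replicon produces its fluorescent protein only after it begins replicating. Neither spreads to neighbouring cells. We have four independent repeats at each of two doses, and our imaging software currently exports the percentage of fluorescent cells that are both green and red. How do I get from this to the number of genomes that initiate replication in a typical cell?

Start by changing the export, because that percentage gives only a lower bound. Replicons delivered together can still initiate at quite different rates, and a scarce colour produces few doubles even when founders are plentiful. Mathematically, 30% doubles implies about 1.2 founders with even shares, but 3.6 if one colour supplies only a tenth.

1. Export green-only (G), red-only (R) and double (B) counts for every repeat and dose.

2. Compute the green mean as ln(1 + B/R) and the red mean as ln(1 + B/G). Their sum is the founder mean, λ, and the green mean over λ is the share, p. Keep p separate for each repeat, since it varies even with one construct.

3. Report both, along with λ/(1 − exp(−λ)) for fluorescent cells, and bootstrap whole repeats. If either single-colour class is empty, you cannot set an upper limit.

4. Check delivery using non-replicating reporters, separate plasmids and a tenfold dose range.

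Read the answer as an average of detectable lineages, valid if founders are independent and Poisson-distributed.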